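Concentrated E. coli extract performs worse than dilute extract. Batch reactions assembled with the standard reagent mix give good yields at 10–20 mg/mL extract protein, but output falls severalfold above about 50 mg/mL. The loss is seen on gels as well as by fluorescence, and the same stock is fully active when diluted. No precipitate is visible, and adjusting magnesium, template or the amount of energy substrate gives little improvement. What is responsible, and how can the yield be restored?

The likeliest cause is too little NTP. The optimum rises with extract concentration, so a mix designed for dilute reactions falls short. The mechanism is unsettled, but faster nucleotide consumption and ATP's ability to keep proteins soluble may both contribute.

Test 1×, 2× and 3× NTPs at 15 and 60 mg/mL, where 1× is 1 mM each ATP and GTP plus 0.67 mM each CTP and UTP. Titrate both, because high NTPs inhibit dilute extract and the optimum depends on your system. Extend toward 6× if yield keeps rising, then retune magnesium, which NTPs bind. Expect recovery toward the dilute yield, with little gain beyond it.

More extract also consumes amino acids and accumulates phosphate and organic acids sooner. For continuous exchange, put 50 to 100 µL of reaction behind a 10 kDa membrane, against 10 to 20 volumes of complete feed, and shake at 30 °C. Retitrate NTPs, since exchange lowers the requirement. In batch, try 100 mM HEPES and small repeated feeds of amino acids and energy substrate with magnesium, in a shallow, well-aerated vessel.

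The extract may also bring in too much salt, so dialyze it against reaction buffer and retitrate potassium. Any PEG may overcrowd an already dense solution, so try omitting it.

If extra NTPs fail, follow product, ATP and pH at both concentrations, sampling every 5 to 10 minutes initially. A fast start and early stop indicates depletion or waste, with falling ATP or pH showing what to correct. A low rate from the outset with ATP intact suggests salt or crowding. Adding the stock's ultrafiltrate to a dilute reaction tests for carryover.

If you simply need protein, stay at 10 to 20 mg/mL and increase the volume.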